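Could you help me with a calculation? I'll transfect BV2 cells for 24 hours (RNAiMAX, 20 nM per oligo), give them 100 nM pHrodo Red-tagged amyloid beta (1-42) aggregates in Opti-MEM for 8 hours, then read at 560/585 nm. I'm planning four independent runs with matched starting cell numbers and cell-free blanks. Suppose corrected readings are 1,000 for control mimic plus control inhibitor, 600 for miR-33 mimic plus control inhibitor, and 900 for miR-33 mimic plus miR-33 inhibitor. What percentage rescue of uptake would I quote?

You would quote 75% rescue. The miR-33 mimic lowers the signal by 400 units, and the inhibitor restores 300 of them:

Rescue = (900 − 600) / (1,000 − 600) × 100 = 75%.

Put another way, uptake recovers from 60% to 90% of control. The 90% is the level reached, while the 75% is the share of the deficit reversed, so state the formula alongside your number.

Amyloid aggregates can injure cells, which raises the question of whether these readings partly reflect survival. To distort the rescue figure, the cargo would have to cause substantial injury that differed between transfection groups. That is unlikely at 100 nM for 8 hours, since appreciable killing of BV2 cells generally takes micromolar concentrations and a day or so. All three groups also receive the same cargo, and any shared proportional loss of signal cancels in the ratio. Because pHrodo brightens in acidic compartments, you can reasonably read the corrected fluorescence as amyloid taken up into endosomes and lysosomes.

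Calculate rescue separately for each run using that run's own controls, then report the mean and standard deviation of the four values. With your example numbers, the wording would be: "The miR-33 inhibitor reversed 75% of the mimic-induced reduction in amyloid beta uptake, restoring uptake to 90% of control."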